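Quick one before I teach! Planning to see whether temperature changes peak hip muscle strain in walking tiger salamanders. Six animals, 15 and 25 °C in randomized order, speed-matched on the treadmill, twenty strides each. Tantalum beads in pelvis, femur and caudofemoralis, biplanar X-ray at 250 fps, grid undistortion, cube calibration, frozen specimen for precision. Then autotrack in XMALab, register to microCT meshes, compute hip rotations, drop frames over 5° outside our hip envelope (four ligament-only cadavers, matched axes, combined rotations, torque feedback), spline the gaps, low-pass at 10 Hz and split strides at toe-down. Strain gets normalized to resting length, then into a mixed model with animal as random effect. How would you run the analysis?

Peak strain depends on a few frames at the extremes of each stride, so any step that alters those frames deserves attention. The 10 Hz filter is one candidate, but salamanders walk at roughly one stride per second, so it should preserve the peaks, and matching speeds keeps any attenuation similar between temperatures. Tracking noise can inflate maxima, but the frozen specimen will show its approximate size. Resting length is also unlikely to create a temperature effect, provided each animal has one value for both conditions.

The cadaver envelope is more troubling. Matched axes, combined rotations and torque feedback make it a careful measurement, and removing muscle usually widens the range of motion. However, it still describes only the poses sampled in four other animals at a chosen torque. A living, loaded hip with cartilaginous surfaces can translate and deform differently, and registering such small bones could itself shift long-axis rotation by several degrees. A correctly tracked pose could therefore fall more than 5° outside.

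Those exclusions would cluster at extreme poses, including full protraction, where the caudofemoralis should be near its longest. A spline would then replace the measured peak with a guess, probably a flatter one. If one temperature produces larger excursions, it would lose more peaks, shrinking or distorting the effect. Calibration and precision would still look excellent, and the traces would look smooth. Moreover, strain comes directly from the distance between muscle beads, so even a faulty hip angle need not invalidate it.

The analysis should run as planned with one change: use the envelope to flag frames for inspection, and remove them only for demonstrable tracking faults, such as bead swaps, high reprojection error or changing distances between beads in one bone. It is uncertain how many frames would be flagged, but fairly clear that deleting them automatically risks biasing the temperature comparison.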